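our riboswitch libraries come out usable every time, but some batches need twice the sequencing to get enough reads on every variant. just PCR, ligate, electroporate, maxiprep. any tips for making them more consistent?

I'd start with the PCR, since a few extra cycles can skew a pool of structured sequences like riboswitches. Use the same template amount from single-use aliquots each time, run a quick qPCR to find where amplification starts to plateau, and stop two or three cycles earlier, often at 10 to 15. Use a low-bias polymerase such as KAPA HiFi, and pool several reactions if you need more product.

Ligation, transformation and growth together can skew a pool more than PCR does, even with equal-length inserts. Plate a dilution from every electroporation, because efficiency can easily vary tenfold between days. Aim for at least 100 transformants per variant, preferably several hundred, and pool more electroporations if you fall short. Cleaning up the ligation and eluting in water helps keep yields steady.

Then keep growth short and consistent. Scraping colonies from large plates straight into the maxiprep limits competition, or you can harvest liquid cultures at a fixed density in late log phase. If the switch controls a gene in E. coli, keep expression off where you can.

Your existing data can hint at which step matters. If the same variants are low in every poor batch, suspect PCR, ligation or growth bias, whereas different ones each time suggest too few transformants. To tell PCR from the later steps, compare a poor batch's PCR product and maxiprep at equal read depth. Since the libraries all work, a shallow sequencing check of each maxiprep may be all you need to book the right depth.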